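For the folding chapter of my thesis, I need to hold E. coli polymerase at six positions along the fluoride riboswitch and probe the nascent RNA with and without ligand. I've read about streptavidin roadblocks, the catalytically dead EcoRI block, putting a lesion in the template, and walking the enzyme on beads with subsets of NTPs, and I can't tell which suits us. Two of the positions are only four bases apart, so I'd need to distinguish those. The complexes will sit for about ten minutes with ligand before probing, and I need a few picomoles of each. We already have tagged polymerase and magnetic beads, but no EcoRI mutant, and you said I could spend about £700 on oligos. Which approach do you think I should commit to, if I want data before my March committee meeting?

I'd commit to walking on beads. You have the materials, it resolves positions four bases apart, and one template can serve all six. Streptavidin gives clustered stops, EcoRI needs a protein prep, and six lesion oligos could swallow your budget.

1. Plan the NTP subsets from your sequence, then order a template with a strong promoter and an initial halt.
2. Start with 50 to 100 pmol of complexes, since losses compound. Even 90% recovery leaves only a third after ten steps.
3. Walk with 10 to 20 µM high-purity NTPs for two to three minutes per step at room temperature, washing four or five times between steps.
4. At each target, split a sample for ten minutes with 10 mM NaF or NaCl, then probe.

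Pilot the close pair first. Check their lengths on a sequencing gel and chase after the ten-minute hold, because failure to restart suggests backtracking, which changes how much RNA is exposed.

Give that pilot three weeks. If the walk takes much more than ten steps or yields too little, buy lesion templates for the close pair and use cheaper streptavidin roadblocks for the rest.

Adding fluoride after stalling tests whether each intermediate can still bind it. For claims about folding during synthesis, also walk with fluoride present.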